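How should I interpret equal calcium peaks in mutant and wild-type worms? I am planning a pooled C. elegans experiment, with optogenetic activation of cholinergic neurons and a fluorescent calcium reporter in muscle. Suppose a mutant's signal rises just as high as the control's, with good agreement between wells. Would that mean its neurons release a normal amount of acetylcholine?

Compare what happens after the peak, over 120 seconds of stimulation, with each trace scaled to its own maximum. Equal heights alone do not show normal release. Both unc-17(e113), which loads vesicles poorly, and unc-13(e1091), which primes them poorly, peak normally in this kind of experiment but decline earlier than wild type.

Here is how to do it.

1. Start with roughly 1,000 worms per well, expressing ChR2(C128S) in cholinergic neurons and RCaMP in muscle. Image continuously at 590 nm and apply blue light at 1.4 mW/mm² for the whole two minutes.

2. Remove the blue-light fluorescence offset and subtract the resting signal to get ΔF. Save the raw peak, then calculate N(t) = ΔF(t)/ΔF(peak).

3. Test your setup before your unknown. Run unc-17(e113) with two wild-type pools, in three replicates, under both standard and dimmer blue light. Its N(t) should slip below wild type at around 20–25 seconds.

4. Read that test. Equal peaks with a repeatable early decline mean that height is missing the defect. A peak difference seen only under dim light suggests that the brighter stimulus masked it. A decline no different from wild-type scatter is unusable for scoring that strain.

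5. Run your mutant and compare both measures. If the curves separate and you want a summary, mean N(t) over 90–120 seconds is the first thing to try. Check it against fresh controls.

An early decline would reveal an abnormality without locating it. Recycling mutants can do the same, and the shape might reflect vesicle exhaustion, muscle adaptation or simply an earlier peak. A normal decline would not clear your mutant, because the priming mutant unc-18(e234) lacks the early drop.

If yours fades early, follow it up as a candidate release mutant. If both measures match wild type, report "no difference detected" and record evoked currents before claiming more.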